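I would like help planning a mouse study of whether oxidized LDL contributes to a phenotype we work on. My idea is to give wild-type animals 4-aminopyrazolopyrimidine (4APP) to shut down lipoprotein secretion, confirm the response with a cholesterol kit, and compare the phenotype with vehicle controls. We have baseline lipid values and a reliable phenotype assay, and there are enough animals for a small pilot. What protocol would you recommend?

The most important change is to make oxidized LDL (oxLDL) per mL of plasma your measure of success. Blocking secretion leaves oxidation running. With everything expressed as a fraction of vehicle, use this relationship:

Total oxLDL ≈ LDL concentration × oxidation per unit of LDL.

At about 20 mg/kg daily for two days, LDL may drop by half while what remains becomes nearly twice as oxidized. Your kit would signal success although exposure had barely moved, and you might wrongly dismiss oxLDL when the phenotype persisted.

Run the pilot this way.

1. Add EDTA and antioxidants as soon as you collect each sample. Keep the cholesterol test, but only to show that 4APP was active.
2. Load the same plasma volume from every mouse onto a dot blot or immunoassay. Probe with E06 for oxidized phospholipids and with an antibody to apolipoprotein B (apoB), alongside standards of native and oxidized LDL.
3. Decide how far oxLDL per mL must fall, given your replicate precision and the differences among vehicle animals. List E06/apoB on its own, as it can climb while the total holds steady.
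4. Get independent confirmation from LDL purified by gel filtration, combining samples if they are small. Measure lipid hydroperoxides or 8-isoprostane at equal protein concentrations and enter the result in the formula.
5. If the total stays up, tackle oxidation too. Mice without the oxidase Nox2 have less oxLDL, although some remains. Give each genotype its own vehicle group, since losing Nox2 can itself alter your phenotype.
6. Once depletion changes the phenotype, restore oxLDL or native LDL at equal apoB. Only oxLDL should bring the effect back. Test each native preparation, because handling and storage can oxidize it.

These expectations rest on narrow evidence from short courses in C57BL/6 mice, and the mechanism is unsettled. Repeat the measurements if you dose for longer, use hyperlipidemic animals, or switch to a drug that speeds LDL clearance.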